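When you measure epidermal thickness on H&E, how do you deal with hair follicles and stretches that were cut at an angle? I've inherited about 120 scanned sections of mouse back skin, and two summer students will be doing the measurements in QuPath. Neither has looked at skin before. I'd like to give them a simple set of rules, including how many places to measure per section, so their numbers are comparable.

Measure only the epidermis between follicles, and skip obliquely cut stretches, since they overestimate thickness and cannot be reliably corrected. I'd give the students these rules:

1. Work on coded slides at a fixed zoom, about 20x to 40x, and check that QuPath shows the correct pixel size in micrometers.
2. Use the line tool to measure from the bottom of the basal cells to the top of the granular layer, perpendicular to the local basement membrane. Leave out the flaky pink stratum corneum, which lifts off during processing.
3. Take 20 measurements per section. Start 500 micrometers from one end and measure every 250 micrometers, using a grid overlay so that nobody chooses sites by eye. Adjust that spacing once for the study if the sections are short.
4. Stay at least 50 micrometers from where the epidermis starts dipping into a follicle.
5. Skip folds, tears, ulcers and oblique areas. Signs of an angled cut include a smeared lower border, islands of dermis inside the epidermis, and all layers widening abruptly together. Thickness alone is never a reason to skip.
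6. If a site is unusable, move to the next grid position. Flag sections with fewer than ten valid sites for your review or recutting.
7. Save every line, export the lengths, and average by section and then by mouse, since the mouse is the experimental unit.

Before they start, spend an hour together making a page of screenshots showing good and rejected sites. Normal adult back epidermis is only two or three cells deep, roughly 10 to 25 micrometers, which makes a useful sanity check.

Then have both measure the same ten sections independently, aiming for means within about 10% and neither student consistently higher. Divide the rest so each gets a balanced share of every group, with 15 shared sections to catch drift. Have them also flag large follicles reaching deep into the fat, because active hair growth can itself alter epidermal thickness.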